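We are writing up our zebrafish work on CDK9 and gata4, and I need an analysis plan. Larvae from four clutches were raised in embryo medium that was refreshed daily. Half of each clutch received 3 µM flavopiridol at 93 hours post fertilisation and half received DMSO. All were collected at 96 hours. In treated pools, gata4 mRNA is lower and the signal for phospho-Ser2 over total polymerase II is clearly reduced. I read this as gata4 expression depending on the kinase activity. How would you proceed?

Comparing treated larvae with controls at harvest is the standard analysis, and its weakness is the assumption that the harvest still reflects the initial inhibition. After days in flavopiridol, even with daily renewal, larvae can regain Ser2 phosphorylation, and gata4 can swing from low to high. In cultured cells, a transcript can rebound within a day without any such recovery. Long exposures therefore need early measurements of both RNA and phosphorylation.

Your treatment began at 93 hours and lasted three. The RNA comes from the first hours of exposure, and the matching blot shows suppressed phosphorylation. The ordinary comparison is appropriate, and you need no extra time course to interpret it.

1. Quantify phospho-Ser2 over total polymerase II from unsaturated bands. Divide each treated value by its sibling control, and present these ratios beside the RNA results.
2. Confirm that your reference transcripts hold steady at equal RNA input, since a transcription inhibitor can deplete short-lived references.
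3. Average the technical wells and calculate ΔCt = Ct(gata4) − mean Ct(references) for each pool.
4. Within each clutch, calculate ΔΔCt = ΔCt(flavopiridol) − ΔCt(DMSO). Relative expression is 2^(−ΔΔCt), provided amplification efficiencies are close to 100%.
5. Run a paired test on the ΔCt values with clutch as the replicate. Show all four fold changes and a confidence interval.

If the decrease holds up, write that acute flavopiridol treatment lowers gata4 mRNA while Ser2 phosphorylation is reduced, consistent with CDK9 supporting its expression.

The usual limits on scope apply. Whole larvae do not tell you specifically about the heart, the drug has other kinase targets, and dependence need not be direct. To strengthen the attribution to CDK9, add a genetic perturbation and verify how much protein it removes.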